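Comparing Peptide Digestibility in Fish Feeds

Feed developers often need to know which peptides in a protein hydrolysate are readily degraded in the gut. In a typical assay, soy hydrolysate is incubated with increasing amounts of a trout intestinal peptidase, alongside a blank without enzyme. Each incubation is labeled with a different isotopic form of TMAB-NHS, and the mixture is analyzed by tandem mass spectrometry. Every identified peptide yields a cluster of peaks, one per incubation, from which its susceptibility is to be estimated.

Quantify only peptides that lack cysteine, tyrosine and histidine. Contaminants in the labeling reagents can cyanylate the first of these residues and iodinate the other two. Because each isotopic reagent is made separately, the fraction lost, f, can vary among incubations:

Observed ratio = true ratio × (1 − f_enzyme) / (1 − f_blank).

A low ratio alone therefore does not establish digestion. The distortion falls on the ordinary, unmodified peptide, so discarding just the modified species achieves nothing. Normalization also fails, because the loss depends on each peptide's residues.

Include cyanylation (+24.995 Da) and single and double iodination (+125.897 and +251.793 Da) in the database search, but filter on residue content whether or not they appear. For retained peptides, the fraction digested is 1 − enzyme intensity / blank intensity, and it should increase with dose. The digestibility of excluded peptides remains unmeasured.

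Some reagent batches may be unaffected. To find out, label equal portions of untreated hydrolysate with every tag. The restriction can be eased only when their intensities match and side products are negligible.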